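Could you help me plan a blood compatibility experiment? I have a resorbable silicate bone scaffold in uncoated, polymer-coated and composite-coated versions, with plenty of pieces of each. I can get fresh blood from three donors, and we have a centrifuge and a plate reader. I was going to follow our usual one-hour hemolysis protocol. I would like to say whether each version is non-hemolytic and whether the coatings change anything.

The most useful change is to add a 24-hour arm. Your ceramic will still be reacting when the usual protocol ends, so all three versions could pass and yet differ greatly after a day.

For each donor and version, prepare three tubes to stop at 1 hour and three to stop at 24. Hold mass, volume and buffer constant. You could start with 90 mg per 0.9 mL of 1% washed red cells in sterile PBS at 37 °C, although that loading isn't validated.

Don't share controls between arms, as cells deteriorate and scaffolds shed debris overnight. Each arm needs a saline negative (N), a water-lysed positive (P) and scaffold blanks without cells. Remove the cells by centrifugation, spin once more, and measure absorbance at 541 nm less that at 700 nm. With the appropriate blank subtracted, your sample (S) gives 100 × (S − N)/(P − N) percent hemolysis.

Publish both arms, but base any coating claim on the longer one. Nobody can predict the onset from the sparse evidence available, so add 3 and 8 hours if it matters to you.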